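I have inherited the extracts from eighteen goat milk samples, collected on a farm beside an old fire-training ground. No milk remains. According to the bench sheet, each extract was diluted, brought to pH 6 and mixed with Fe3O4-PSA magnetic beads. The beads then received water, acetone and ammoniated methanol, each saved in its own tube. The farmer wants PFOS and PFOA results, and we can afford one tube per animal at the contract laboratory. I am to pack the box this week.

My hand went to the ammoniated methanol, because that is where a weak anion-exchange cartridge would put these acids. But I have no grounds for treating the beads as a cartridge. Half a minute in acetone, with no base at all, takes most long-chain PFAS off this material. Whoever did that rinse was eluting the samples. The last tubes probably hold leftovers, and sending them could give the farmer false reassurance.

So I will send the acetone, in polypropylene vials with no PTFE in the caps, and warn the laboratory that fat may have come along. The other tubes stay in our freezer.

The published support is thin, and I am inferring how this particular sequence divides the analytes. Since these samples cannot be replaced, I will first put spiked shop milk, unspiked milk and a blank through the same steps and have every fraction measured. Labelled standards go in after elution so that losses show. For each fraction, recovery is 100 × (found − unspiked) / added, allowing for the aliquot taken.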